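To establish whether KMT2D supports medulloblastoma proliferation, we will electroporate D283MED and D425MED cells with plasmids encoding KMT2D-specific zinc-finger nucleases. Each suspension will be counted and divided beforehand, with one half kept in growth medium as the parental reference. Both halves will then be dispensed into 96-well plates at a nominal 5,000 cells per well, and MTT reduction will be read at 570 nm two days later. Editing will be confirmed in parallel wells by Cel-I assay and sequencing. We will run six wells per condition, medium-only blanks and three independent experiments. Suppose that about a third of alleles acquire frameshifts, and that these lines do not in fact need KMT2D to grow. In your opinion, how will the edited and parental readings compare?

I'll start with the cells, since the final absorbance depends on how many are alive to reduce MTT. They are counted and then divided, and one half rests in medium while the other goes through buffer changes, a cuvette and an electrical pulse. Some stay behind in the transfers, some rupture, and others die over the next day from membrane damage and plasmid uptake. With no recount, the nominal 5,000 includes all those casualties. As a rough estimate, electroporation costs 20 to 60% of cells, and survivors often pause before dividing again.

Next come two days of growth, allowing perhaps one or two doublings. Even at identical growth rates, wells starting with half as many live cells end with about half as many. Dead cells make little formazan, and medium-only blanks cannot correct for their absence. These lines grow largely in suspension, so aspirating medium could also remove cells and crystals, but that should affect both arms and is avoidable by solubilising directly in the well.

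Could off-target cutting slow growth too? It could, as could the damage response to the intended cuts. However, frameshifts in a third of alleles suggest substantial cutting without implying widespread harmful mutations, and scattered off-target changes would have little time to affect a pooled population. I expect the delivery losses to be larger. Cel-I and sequencing would confirm editing while revealing nothing about those losses.

I therefore expect the edited wells to read clearly lower, very roughly 30 to 70% of parental, in all three experiments, falsely suggesting that KMT2D supports proliferation. I would compare against cells electroporated with equal DNA encoding a nuclease pair against a neutral locus, allow several days for recovery, recount viable cells, and normalise growth to a reading at plating. With those changes, the curves should be similar.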